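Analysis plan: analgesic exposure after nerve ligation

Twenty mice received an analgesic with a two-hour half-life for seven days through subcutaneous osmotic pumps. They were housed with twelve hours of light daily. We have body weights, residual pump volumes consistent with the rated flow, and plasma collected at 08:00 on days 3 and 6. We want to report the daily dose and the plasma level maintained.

A rapidly cleared drug's plasma level follows its recent intake. When mice take such a drug in their water, they dose themselves mostly at night, so a correct daily total and a good morning level can conceal an afternoon trough. These pumps deliver at a constant rate regardless of drinking, so that gap does not arise.

We will calculate dose as pump concentration × daily flow ÷ body weight. Both sampling days fall well after steady state is reached, and we will report their means and standard deviations as estimates of the maintained level.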